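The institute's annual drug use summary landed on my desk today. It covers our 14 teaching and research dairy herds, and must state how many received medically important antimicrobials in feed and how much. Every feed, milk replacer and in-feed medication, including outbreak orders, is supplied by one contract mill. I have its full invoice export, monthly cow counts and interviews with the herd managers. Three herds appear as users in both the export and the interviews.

I should use the invoices, confirm them against the interviews and report three of 14 herds. I would distrust that agreement if managers could get premix straight from a veterinarian, since those bags bypass the mill and are easily left out of interviews. Then I would need practice prescriptions and sales before treating the count as complete. But even our outbreak orders come from the contract mill, so that route does not exist here.

The work is therefore routine.

First, I will pull every medicated line from the export and assign it to a herd and an active ingredient, taking care to include calf feeds and milk replacers. Any herd with a purchase or reported use counts for that drug.

Second, I will convert each line to grams by multiplying kilograms of product by its concentration in mg/kg and dividing by 1000.

Third, I will put the interview answers into the same units. Where a manager gave no feed weight, I will multiply animals by days treated by daily intake. My defaults are 2% of body weight for total dry matter, 2 kg for calf feed and 15 g of replacer powder per kilogram of body weight. I need to be sure that the days are actual feeding days, and to know whether calf numbers are those on hand or the year's total. A phone call will settle either point.

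Fourth, I will prorate anything that straddles the reporting year and divide by cow-years, worked out from the monthly counts.

Fifth, I will compare invoice and interview amounts with Bland–Altman plots and Lin's concordance coefficient, keeping medically important drugs apart so that ionophores cannot mask discrepancies. With only three users, that coefficient will be imprecise, so I will also show the paired values.

The summary can state the count plainly, with the usual note that invoices record what was bought and cannot prove what was eaten.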